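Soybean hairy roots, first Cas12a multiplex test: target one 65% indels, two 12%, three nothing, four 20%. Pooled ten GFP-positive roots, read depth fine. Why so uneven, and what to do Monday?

Most likely your guides simply differ in activity, which is normal for Cas12a. The 65% shows that the nuclease works, and 20% at target four argues against the array petering out, assuming they are numbered in array order.

The zero deserves a closer look. That crRNA may be inactive or misfolded, your cultivar may differ from the reference at the spacer or PAM, or the array may contain a cloning error. In soybean, your primers could also be amplifying the duplicate gene.

On Monday, start with the reads you have. Confirm that amplicon three is the right locus, with a perfect spacer match and a TTTV PAM. Check that the analysis window covers the Cas12a cuts, about 18 to 23 bases from the PAM, since Cas9 defaults can miss them. Send the plasmid for sequencing, and genotype 10 to 15 roots individually. A pooled 12% could mean one fully edited root or weak editing in all ten, and edits concentrated in the same few roots would point to limiting expression.

Unless that reveals a simple error, order three new guides for target three and two each for targets two and four. Retest at about 28°C, keeping guide one as your control, and take forward those giving mostly edited individual roots. If the replacements are also weak, try an intron-containing LbCas12a D156R, or Cas9 for the stubborn gene. A compact array can also limit editing, so another fallback is hammerhead and HDV ribozymes around every crRNA, under a dedicated strong Pol II promoter. That can help in rice but not everywhere, so compare both layouts in roots using the same spacers.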